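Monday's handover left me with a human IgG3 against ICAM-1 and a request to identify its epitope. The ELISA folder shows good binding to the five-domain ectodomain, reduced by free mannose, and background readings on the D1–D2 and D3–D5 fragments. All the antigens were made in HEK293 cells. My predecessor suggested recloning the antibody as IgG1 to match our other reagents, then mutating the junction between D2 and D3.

The junction is possible, but I have not excluded anything yet. An antibody can ignore a large fragment and still bind one of its domains as well as it binds the intact protein. Sharing a host does not prevent this. Examples are few, so only my own plate will tell me whether it applies.

My priority is therefore to titrate against D1 through D5 individually, alongside both fragments and the ectodomain, using catalog proteins where available. I will seek two controls with distinct epitopes for each domain, because one working epitope says little about another. I am keeping the IgG3, as conversion to IgG1 could cost substantial binding.

Next I need to separate sugar recognition from folding. I will coat untreated, mock-incubated, PNGase F-treated and reduced, denatured ICAM-1. A fall confined to the digest points to glycans, and any remainder may reflect unfinished digestion.

Mannose competition does not prove an oligomannose epitope. I will compare ordinary ICAM-1 with material from GnTI-deficient cells, checking that the latter runs smaller. Poorer binding would implicate processed glycans.

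If a domain binds, each of its N-linked sites gets its own knockout, with no exemption for complex glycans. My score is mutant titration area divided by wild-type titration area. Values clearly below one suggest contacts, and values above one may indicate unshielding. I will check the candidates' glycan classes against site-specific mass spectrometry data.

The deciding experiment returns to the ectodomain, since an isolated domain can offer sugars the antibody otherwise does not need. I will make single and combined candidate knockouts, plus a deletion of that domain. If binding holds, the lead may be incidental or other sites may substitute. Should every domain be negative, I will map in the ectodomain directly.

Pending confirmation, my strongest wording will be that the antibody binds the isolated domain and probably touches that glycan.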